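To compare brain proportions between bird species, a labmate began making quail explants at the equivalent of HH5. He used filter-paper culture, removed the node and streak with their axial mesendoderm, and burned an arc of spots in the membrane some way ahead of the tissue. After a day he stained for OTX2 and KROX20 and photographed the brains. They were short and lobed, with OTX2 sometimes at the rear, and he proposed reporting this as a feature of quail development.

The species claim should wait. His cut divided the neural plate, and a distant arc leaves the extraembryonic tissue free to spread. In chick, the unjoined halves then often fold independently, meet in front and bulge backwards into the gap. That gives lobed, inverted brains with OTX2 behind KROX20, and quail could well do the same.

He should prepare both species again. After removing yolk and saline, he should ease the cut sides together with an eyelash knife until they touch. He should then encircle each explant with small membrane burns close to its edge, using a soldering iron at about 250°C. Both steps are needed in the protocol. Once he has confirmed contact and noted the orientation, he can incubate for about 24 hours.

The fix rests on chick examples, so he should pilot the burn distance in quail, check healing by time-lapse and include tightly confined intact embryos. Proportions should be compared between stage-matched, healed explants, with any that co-stain for the node marker CHORDIN analysed separately.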